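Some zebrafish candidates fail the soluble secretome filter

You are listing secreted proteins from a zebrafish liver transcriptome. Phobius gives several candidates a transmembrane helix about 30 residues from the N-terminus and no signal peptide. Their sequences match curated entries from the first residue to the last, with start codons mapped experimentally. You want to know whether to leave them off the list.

Leave them off, and apply your filter as usual. An early helix can be a misread signal peptide when a tool such as TransDecoder begins the protein upstream of its true start. In that case, you would trim to the closest methionine upstream of the helix and rerun Phobius before rejecting anything. Here the start codons have been established by experiment, so the residues ahead of each helix belong to the protein. Removing them could disguise a real anchor as a signal peptide. Record these candidates as predicted membrane proteins.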